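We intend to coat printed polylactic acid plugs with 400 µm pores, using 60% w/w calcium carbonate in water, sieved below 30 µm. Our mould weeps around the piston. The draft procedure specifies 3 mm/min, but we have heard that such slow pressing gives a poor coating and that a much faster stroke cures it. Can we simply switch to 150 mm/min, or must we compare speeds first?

You can switch without a comparison. Your polymer, pores, slurry and draining mould match the conditions in which the remedy is established at the bench. A 3 mm/min stroke leaves little ceramic behind even though the load reaches its target. The amount retained climbs until about 100 mm/min and then stays level, which puts 150 mm/min comfortably on the plateau. Expect ceramic to form around 6–8% of the washed, dried plug's weight. That experience supplies no figure for how far short the slow setting would fall.

Slow pressing may let the slurry lose water until it is too stiff to enter, or fast pressing may seat the grains so that more withstand washing. The remedy works in either case.

The ordinary machine setup still applies. Crush a spare to choose a force below yield, and use another to see whether the fast stroke overshoots, trying a lower stop trigger first if it does. Then amend the procedure to 150 mm/min, straight to the target force, and coat the batch.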